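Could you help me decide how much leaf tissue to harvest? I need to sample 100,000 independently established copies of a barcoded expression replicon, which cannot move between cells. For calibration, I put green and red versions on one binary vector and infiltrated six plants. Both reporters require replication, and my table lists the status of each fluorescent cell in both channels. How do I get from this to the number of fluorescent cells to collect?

Estimate founder number and colour share together. Replicons delivered on one vector can establish very unequally, so converting the double-positive percentage at 50:50 could make you harvest twice what you need.

For each plant, tally green-only (G), red-only (R) and dual (B) cells. Assuming independent Poisson founding, the green mean is ln(1 + B/R) and the red mean is ln(1 + B/G). Add them to obtain λ, and divide the green mean by λ for its share. Each fluorescent cell averages m = λ/(1 − exp(−λ)) founders, so collect about 100,000/m cells.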